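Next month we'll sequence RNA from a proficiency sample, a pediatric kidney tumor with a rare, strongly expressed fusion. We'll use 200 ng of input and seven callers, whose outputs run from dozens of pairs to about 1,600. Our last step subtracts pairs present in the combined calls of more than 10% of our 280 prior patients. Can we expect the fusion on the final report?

Your last step judges a new finding against a history in which a solitary assertion weighs as much as a corroborated one. Such a history mainly reflects whoever is wrong most often, yet it overrules even excellent fresh evidence.

Several callers will probably detect the fusion. But if your most prolific one has falsely named that pair in just 29 prior patients, it will be subtracted and you'll report a false negative. Strong expression won't protect it.

Before the sample arrives, restore caller identities to the prior cases, keep them for new ones, and require agreement before applying frequency. Use three of seven within a sample, and remove a pair only if over 10% of patients meet that standard. Let known pathogenic pairs through on two votes. Then rehearse with confirmed cases, each excluded from the history, to check that their fusions reach the report.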